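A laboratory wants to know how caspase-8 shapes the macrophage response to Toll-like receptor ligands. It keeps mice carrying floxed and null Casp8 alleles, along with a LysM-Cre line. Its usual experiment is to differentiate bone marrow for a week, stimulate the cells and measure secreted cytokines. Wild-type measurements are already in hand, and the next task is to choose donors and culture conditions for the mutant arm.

Cytokine readings come only from cells that survived differentiation, so start with what survival requires.

Early myeloid progenitors need caspase-8, whereas later cells can tolerate its loss. A flox/null cell loses the gene after one excision. That apparent efficiency may kill it early, leaving undeleted cells to fill the dish. Requiring two excisions may postpone complete loss until it is survivable. Therefore, choose Casp8 flox/flox LysM-Cre donors, with Cre-negative littermates as controls.

Survival also depends on growth factor. L929-conditioned medium supplies variable M-CSF, and flox/null marrow grown in it can fail to give deleted macrophages. Use 100 ng/mL recombinant M-CSF, replate on day 6 and stimulate on day 7.

This combination can yield deficient cells without blocking necroptosis. Since Ripk3 deletion and necrostatin-1 suppress much of the cytokine phenotype, reserve them for mechanistic comparisons.

Neither the timing argument nor the need for this dose has been tested directly, and results differ between laboratories. Pilot the whole combination, compare yield with controls, and verify deletion in differentiated cells by PCR and immunoblot.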